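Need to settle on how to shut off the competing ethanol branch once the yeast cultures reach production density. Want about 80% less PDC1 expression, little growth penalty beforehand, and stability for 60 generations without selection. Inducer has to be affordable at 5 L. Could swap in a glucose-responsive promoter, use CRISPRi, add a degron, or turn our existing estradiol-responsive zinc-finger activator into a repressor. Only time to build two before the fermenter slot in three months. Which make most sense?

I'd build CRISPRi driven by your existing estradiol activator, plus the glucose-responsive promoter swap. Both are quick, and they fail for different reasons.

1. For CRISPRi, integrate dCas9-Mxi1 under your estradiol-responsive promoter. This leaves PDC1's own promoter intact, so there should be little penalty before induction. Screen four to six guides within about 200 bp upstream of the transcription start site, and titrate estradiol from 10 to 100 nM. Even the top dose takes only 0.14 mg for 5 L.

2. For the swap, use the HXT1 promoter, which is active in high glucose and shuts down as glucose falls. It needs no inducer and has few parts to mutate, but it requires a glucose-limited production phase and may not match native PDC1 expression during growth.

The main catch is that Pdc1 protein is stable, so an 80% drop takes at least two to three doublings after transcription stops. Switch early enough to allow for that. If growth must stop at the switch, or you need high glucose throughout, replace the HXT1 build with an auxin-inducible degron, using inexpensive NAA and checking that tagged Pdc1 stays active.

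I'd skip the zinc-finger conversion, since it needs both a new fusion and binding sites engineered into the promoter. If yours is Zif268, fusing it to Tup1 or the Sin3 C-terminus can also cripple growth even though the activator is harmless, probably by silencing genes near chance matches to its nine-base site. Estradiol control might limit that, but you'd need to test growth with and without inducer.

PDC5 is also induced when Pdc1 is lost and can restore much of the ethanol flux. Delete it in the parent for both builds, and check that growth holds up.

Allow four weeks for construction, four for flask tests and stability, and the rest for slippage. Integrate everything, avoid repeated sequences that could loop out, and passage three lineages uninduced without selection, keeping glucose high for HXT1. Six 1:1,000 transfers give about 60 generations, after which you can retest the switch in individual clones. Pick the winner on Pdc activity, ethanol and product titre, because an 80% fall in mRNA may cut flux much less.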